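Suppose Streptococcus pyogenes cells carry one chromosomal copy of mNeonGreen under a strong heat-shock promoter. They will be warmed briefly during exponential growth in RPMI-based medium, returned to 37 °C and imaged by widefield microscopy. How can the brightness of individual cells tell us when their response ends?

After synthesis stops, brightness above background is roughly B(t) = B₀ × exp[−(k + μ)t], where k describes fluorescence loss and μ growth. Timing therefore needs both a visible B₀ and appreciable k.

In one strain at least, the usual ASV tag makes B₀ almost undetectable. LDD preserves visibility, and translation-blocked cultures halve in about three hours, giving k ≈ 0.23 per hour. LDD therefore resolves only hours and cannot be the stable control.

Single cells may differ, so verify that they halve yet remain visible after three hours in 100 µg/mL spectinomycin, then confirm with one cooldown. Choose LDD, with an untagged control for dilution.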